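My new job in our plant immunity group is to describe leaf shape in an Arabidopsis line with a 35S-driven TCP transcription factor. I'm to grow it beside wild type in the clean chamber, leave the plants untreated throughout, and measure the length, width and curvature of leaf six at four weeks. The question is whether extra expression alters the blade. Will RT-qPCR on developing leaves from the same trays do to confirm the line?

I should use those developing leaves and confirm the line in the ordinary way. If I were infiltrating Pseudomonas, I'd check it against infected wild type early in infection and again at scoring, since 35S output can then go down, up or nowhere within about a day, and labs' findings don't agree.

These plants never meet a pathogen, so the level in healthy tissue is the one that shapes the blade. I'll take RNA from three plants per genotype, compare total transcript for the gene, and measure leaf six on schedule.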